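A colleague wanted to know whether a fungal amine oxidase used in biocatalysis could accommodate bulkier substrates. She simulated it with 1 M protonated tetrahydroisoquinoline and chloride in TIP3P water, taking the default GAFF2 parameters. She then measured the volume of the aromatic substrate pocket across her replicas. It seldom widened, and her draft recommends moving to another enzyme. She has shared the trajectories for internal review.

The recommendation is premature because the draft assumes that all the added probe was available to the enzyme. Aromatic cations can gather into stacks in molar simulations, leaving pocket opening undersampled.

The existing trajectories can settle whether this happened. She should compute probe cluster sizes and the radial distribution between aromatic centroids. Enduring stacks with a prominent 3.5–6 Å peak would justify a rerun.

For that rerun, each centroid should carry an uncharged dummy atom that interacts only with other dummies, through a Lennard-Jones term with Rmin = 12 Å and ε = 0.0001 kcal/mol. All its other pair terms must be explicitly zeroed to avoid repelling solvent and pocket residues. Experience with these numbers is confined to a related probe, so she should verify that the peak disappears and the distribution plateaus around one.

After removing the mixing period, she should search minor side-chain clusters for open states and test them by docking known substrates. A separate pyrimidine run would help show whether the outcome depends on the probe.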